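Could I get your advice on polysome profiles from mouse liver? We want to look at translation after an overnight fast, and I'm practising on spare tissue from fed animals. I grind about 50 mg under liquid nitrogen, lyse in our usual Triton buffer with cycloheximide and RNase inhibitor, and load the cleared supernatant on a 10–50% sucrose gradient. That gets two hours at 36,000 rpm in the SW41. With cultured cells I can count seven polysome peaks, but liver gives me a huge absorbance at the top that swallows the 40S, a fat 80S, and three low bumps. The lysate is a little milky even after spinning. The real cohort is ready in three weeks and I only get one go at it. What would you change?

I would change the lysate preparation first. Milkiness in fed liver usually means glycogen and lipid, which, along with abundant soluble material, obscure the top of the trace. The large 80S and weak polysomes suggest additional RNase damage or ribosome runoff, since fed liver should be rich in polysomes.

1. Practise on freshly collected liver, because spare tissue may have sat too long before freezing. Freeze thin pieces within a minute or so of death, and keep the powder frozen until it meets buffer.

2. Use about 1 mL of cold buffer per 50 mg, with 10 mM magnesium chloride, 100 µg/mL cycloheximide, 2 mM fresh DTT and 200 to 500 U/mL RNase inhibitor, and Dounce immediately. Add 1 mg/mL heparin for extra protection, though it inhibits reverse transcription, so recovered RNA will need lithium chloride precipitation.

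3. Pellet nuclei at 2,000 g for five minutes, then bring the supernatant to 1% Triton and 0.5% deoxycholate to solubilize the remaining membranes. After ten minutes on ice, spin at 16,000 g for ten minutes at 4°C. Collect from beneath the fat layer and repeat.

4. Load about 5 to 10 A260 units in no more than 400 µL. Keep your gradient and spin settings, and run a buffer blank, since Triton absorbs in the UV.

To find the cause in one run, compare old liver, fresh liver, cultured cell lysate, and cell lysate mixed with a little liver lysate. If liver destroys the cell polysomes, you need more RNase protection. If only the old liver looks poor, collection or storage was the problem. Should the top peak still hide the 40S, load less and compare polysomes with the 80S alone.

Rehearse once with a fed and a fasted animal. Fasting depletes glycogen, increases liver fat and itself shifts ribosomes towards the 80S, so poor handling can mimic your result. For the cohort, collect at the same time of day, alternate groups, and freeze several pieces per liver so that a failed gradient can be repeated.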